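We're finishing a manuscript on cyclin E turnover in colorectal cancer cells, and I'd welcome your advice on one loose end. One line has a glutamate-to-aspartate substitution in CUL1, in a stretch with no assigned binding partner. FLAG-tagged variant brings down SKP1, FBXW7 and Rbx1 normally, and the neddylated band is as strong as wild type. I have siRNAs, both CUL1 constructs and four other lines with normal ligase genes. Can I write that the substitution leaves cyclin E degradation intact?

That sentence could credit the variant with full activity when it has little or none toward cyclin E. Your blots would look identical if it weakened FBXW7's grip on substrate, and a gentle substitution in an unassigned stretch does not exclude this. There is little evidence on how often it happens, so settle it experimentally.

1. Titrate wild-type CUL1 to a nonsaturating dose that clearly lowers cyclin E relative to empty vector. See whether equally expressed variant does likewise.

2. Above all, precipitate FBXW7 under those three conditions and compare cyclin E per recovered FBXW7. Give a short MG132 pulse beforehand, because accumulated substrate can make feeble binding look adequate.

3. Use your siRNAs against CUL1 and FBXW7 separately across all five lines, and confirm knockdown. If only the mutant line fails to gain cyclin E, its pathway is probably not operating. Check its FBXW7 and cyclin E degrons before blaming CUL1.

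4. Verify turnover with a cycloheximide chase, ubiquitination and mRNA measurements, including degron-mutant cyclin E as a negative control.

Keep your sentence if degradation, recruitment and the knockdown response all hold up.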